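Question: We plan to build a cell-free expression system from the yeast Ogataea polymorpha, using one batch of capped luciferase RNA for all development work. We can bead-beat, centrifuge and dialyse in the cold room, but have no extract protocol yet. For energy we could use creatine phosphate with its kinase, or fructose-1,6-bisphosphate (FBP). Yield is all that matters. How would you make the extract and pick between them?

Best answer: Most people would worry about variation between RNA preparations, but your single batch takes care of that.

I'd think harder about testing two things that work differently in a single preparation. Whichever happens to have its needs met gets a head start, and the other is blamed for its surroundings. People making artificial membranes meet this when an oil pretreatment that suits pure lipid leaves a lipid-polymer blend leaky, possibly by disturbing the seal. The polymer looks bad when the oil needs changing.

For you, the equivalent of that oil would be dialysis. Creatine phosphate and its kinase regenerate ATP by themselves. FBP needs the extract's glycolytic pathway, and desalting probably takes away small molecules that keep it running. Dialyse everything and you might discard the better fuel.

Don't rule out FBP until you've tried extract that has been neither dialysed nor gel-filtered. In Pichia, that can move it from second place to about twice the creatine phosphate yield. Support is limited, so treat this as a suspicion for Ogataea. Topping up with NAD and phosphate doesn't seem to be a shortcut, and NAD can actually hurt crude Pichia extract.

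Bead-beat cold, clarify, and dialyse only half. Run all four extract and fuel combinations, starting at 20 mM fuel and 35% extract, with no-template controls. Then adjust magnesium, buffer and nucleotides for each fuel separately, and confirm the winning combination in fresh extracts.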